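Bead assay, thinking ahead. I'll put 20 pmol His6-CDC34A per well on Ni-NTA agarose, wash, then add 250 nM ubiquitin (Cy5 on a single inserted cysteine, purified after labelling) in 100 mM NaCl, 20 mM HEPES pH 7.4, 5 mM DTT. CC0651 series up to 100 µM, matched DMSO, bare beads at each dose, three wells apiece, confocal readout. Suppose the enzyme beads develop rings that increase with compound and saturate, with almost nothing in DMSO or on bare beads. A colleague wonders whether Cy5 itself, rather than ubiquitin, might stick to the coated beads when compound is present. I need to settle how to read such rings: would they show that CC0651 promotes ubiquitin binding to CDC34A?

Your bare beads differ from the enzyme beads in carrying no protein, so they cover dye or compound sticking to the resin, but not sticking to CDC34A. Your colleague's idea is therefore not strictly excluded. Cy5 is somewhat hydrophobic, and a compound could in principle create a site for it.

Consider what that would require, though. The dye would have to ignore CDC34A in DMSO, ignore the resin at every compound dose, and yet bind the enzyme and compound together strongly enough to give rings at only 250 nM. General stickiness should show up in at least one control, while compound aggregates would tend to give patchy deposits, often with an abrupt onset, instead of smooth, saturating rings. Purification after labelling also leaves little free dye. By contrast, E2 enzymes already have a weak binding surface for donor ubiquitin, and CC0651 occupies a pocket beside it on CDC34A. Stabilising that contact predicts just the pattern you describe.

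The other difference that might not cancel is enzyme retention, since DTT can reduce nickel. However, every well has the same DTT and enzyme load, and explaining the rings this way would require nearly complete enzyme loss in DMSO that the compound somehow prevents. That is implausible.

So yes, I would read those rings as showing that CC0651 promotes noncovalent binding of ubiquitin to CDC34A. Report the midpoint as an apparent EC50 under these bead conditions, since it isn't a ubiquitin dissociation constant. Labelled I44A ubiquitin, which should bind poorly, would offer further evidence about the interface, but your conclusion needn't wait for it.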